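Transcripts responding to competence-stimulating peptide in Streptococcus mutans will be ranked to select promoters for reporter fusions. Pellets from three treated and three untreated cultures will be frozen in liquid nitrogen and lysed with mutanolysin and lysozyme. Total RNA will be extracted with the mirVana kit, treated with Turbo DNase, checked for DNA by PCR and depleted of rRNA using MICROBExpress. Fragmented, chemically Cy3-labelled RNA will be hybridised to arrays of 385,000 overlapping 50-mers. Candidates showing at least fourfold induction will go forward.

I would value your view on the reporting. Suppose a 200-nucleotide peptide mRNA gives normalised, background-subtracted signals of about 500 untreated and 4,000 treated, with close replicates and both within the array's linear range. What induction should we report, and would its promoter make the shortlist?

Let's start with what makes a spot bright: Cy3-labelled RNA pairing with its probe. We label the RNA directly, so there is no reverse transcription or amplification to distort things, and we compare the same probes in both conditions.

Could we be losing a 200-nucleotide message during purification? Some column methods recover short RNAs poorly, but the mirVana total RNA procedure retains them, and MICROBExpress removes rRNA by sequence-specific capture. Any loss common to both samples also cancels, so recovering half would leave the ratio unchanged. To turn a true fourfold response into eightfold, we would need consistently twice the recovery from treated cultures, and nothing here suggests that. A lost transcript would sit near background in both groups, whereas ours is measurable in both.

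Now suppose this gene were not induced at all. We would expect about 500 in both groups, unless a related induced RNA bound its probes. Peptide genes can share leader sequences, but a few cross-reacting probes would give a narrow patch of signal, while real induction lifts the overlapping probes along the whole transcript. We can see that in the existing tiles, which also show where transcription starts, and we have no particular reason to suspect a false signal.

So we divide 4,000 by 500 and report eightfold induction, a log2 change of 3. That is twice the cutoff, and the promoter makes the shortlist. We take the region upstream of the mapped transcript start for the reporter fusion.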